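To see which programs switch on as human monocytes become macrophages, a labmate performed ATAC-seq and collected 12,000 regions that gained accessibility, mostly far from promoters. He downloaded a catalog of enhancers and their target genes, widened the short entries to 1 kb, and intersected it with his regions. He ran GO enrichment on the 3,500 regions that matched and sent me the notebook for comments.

The 8,500 regions that vanished at the intersection matter most. Target catalogs are incomplete, so removing unmatched regions discards real signal and can erase the benefit of using links. Restore them. Regions within 5 kb of a start site go to the closest gene, distal regions with links go to their listed targets, and all the rest go to the closest gene as well. Also undo the widening, which tends to worsen enrichment results. Then repeat the test with Poly-Enrich, which accounts for how much sequence each gene now receives.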